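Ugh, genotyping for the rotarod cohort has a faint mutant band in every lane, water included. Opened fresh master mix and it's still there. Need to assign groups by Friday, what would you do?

With a band in the water, this is most likely mutant amplicon or DNA contaminating something other than the master mix. I'd suspect the primers first, then the water and pipettes. Check the size, though, because a fuzzy band below about 100 bp may just be primer dimer.

With Friday looming, replace everything at once. Use fresh primer dilutions, unopened water and tubes, filter tips and pipettes that have never handled PCR product. Set up away from the gel area on a bench wiped with 10% bleach. Order new primers today in case the stocks are contaminated too.

First run three water controls, a known wild type, a known het and a few samples. If the controls are right, rerun the cohort. If water is clean but the wild type still shows the band, suspect the extracts or lysis buffer and take fresh ear punches with clean tools and new reagents. If water stays positive, switch to the new primers, ideally a pair outside the old amplicon, or send tissue to a commercial service after checking turnaround.

Don't call genotypes by band brightness on the current gels. If results run late, you can test the mice by ID in random order and decode afterwards, provided you aren't allocating treatments by genotype. Either way, confirm from tissue at the end.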